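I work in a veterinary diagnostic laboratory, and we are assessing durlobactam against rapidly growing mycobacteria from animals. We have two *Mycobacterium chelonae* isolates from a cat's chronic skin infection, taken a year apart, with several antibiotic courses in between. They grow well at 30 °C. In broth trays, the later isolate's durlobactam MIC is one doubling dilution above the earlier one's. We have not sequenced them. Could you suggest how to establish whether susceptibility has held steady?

I would compare them on agar before calling them equivalent. In the closely related *M. abscessus*, losing PonA1 can increase the durlobactam MIC over sixteenfold on agar, yet by one dilution or none in broth. Repeating your trays could therefore give a consistent but falsely reassuring answer. Whether *M. chelonae* behaves this way is unestablished, and testing both formats will check it for your pair.

Make 7H10 agar wells with doubling concentrations from 1 through at least 128 mg/L, and leave some without drug. Bring each isolate and a susceptible reference to OD600 0.05, then apply 15 µL spots. Keep your 30 °C incubation and start with a five-day reading, provided the drug-free spots have grown well. Fix your rule for faint growth in advance.

Take the lowest concentration that prevents visible growth, and calculate later MIC / earlier MIC. If independent runs give four or more, report reduced susceptibility on agar, without predicting clinical response. Then sequence both isolates to confirm relatedness and inspect *ponA1*, remembering that an intact gene does not rule out resistance.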